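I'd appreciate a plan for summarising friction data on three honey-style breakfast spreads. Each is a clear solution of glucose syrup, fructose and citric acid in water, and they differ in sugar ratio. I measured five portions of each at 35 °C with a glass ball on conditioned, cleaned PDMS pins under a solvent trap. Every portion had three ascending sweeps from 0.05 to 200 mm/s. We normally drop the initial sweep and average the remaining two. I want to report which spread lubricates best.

Your normal averaging is suitable here. Later sweeps become misleading when a spread is an emulsion, as processed cheese is, because sliding can apparently merge its fat droplets into a film that lowers friction by different amounts in different recipes. Such products are best represented by first sweeps on fresh portions. Yours are sugars and acid dissolved in water, so they have no droplets to merge and no fat to deposit.

1. Plot the raw curves and look for ordinary faults, such as unsteady normal force, trapped bubbles or an underfilled cup. Record the reason for any exclusion.

2. Drop the initial sweep from every portion, as you usually do. This removes any settling of the contact after loading, and the liquid in the remaining sweeps is still the one you put in.

3. At each speed, calculate (μ₂ + μ₃)/2, where μ₂ and μ₃ are the friction coefficients from the second and third sweeps. This gives one curve per portion. If those sweeps disagree noticeably, check the temperature, the seal of the trap and the state of the pins.

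4. Average the five portion curves to obtain each spread's Stribeck curve, and show their standard deviation. Your sample size is five, because sweeps on the same loading are repeated readings. If all portions came from one jar, say that the error bars exclude batch variation.

5. Compare the spreads at a few speeds chosen in advance, such as 2, 20 and 100 mm/s. Give the differences with confidence intervals.

6. Measure each spread's viscosity at 35 °C and also plot friction against viscosity multiplied by speed. If the curves fall together, viscosity accounts for most of the difference between recipes.

Report the spread with the lowest friction at each chosen speed. The winner may vary, since a thicker syrup separates the surfaces sooner but produces more drag once they are fully apart.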